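A sludge test is meant to show how much of a polymer microbes consume. It follows the fall in dissolved carbon, but some carbon leaves the water without being metabolised, probably as fragments clinging to solids. Biodegradation then looks greater than it is.

Heating coated nanotubes in oxygen is meant to measure their coating by the weight that burns away. Polyamine-coated tubes probably burn too, so the coating comes out too heavy, even after a bare-tube correction.

In each case, one component gets the credit for a shared total.

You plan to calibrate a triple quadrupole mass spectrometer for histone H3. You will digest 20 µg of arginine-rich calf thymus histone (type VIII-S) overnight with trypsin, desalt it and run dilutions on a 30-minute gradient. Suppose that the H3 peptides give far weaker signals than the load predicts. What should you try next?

The prediction equates a bulk quantity with one ingredient, so any other ingredients make it too high.

| Total | Credited to | Other contributor |
|---|---|---|
| Carbon removed | Metabolism | Probably sorption |
| Weight burned | Coating | Probably tubes |
| Powder weighed | H3 | Other histones |

Weak signals could thus send you off repairing a sound digest. Unlike the first two totals, this one is an input, so you can replace it.

Expect type VIII-S to contain chiefly H4 and H2 variants, with only a little H3. That ranking rests on one laboratory's work, so survey your lot by untargeted LC-MS/MS, grouping variants by family and counting shared peptides once. Because short H3 peptides can be missed, also immunoblot against purified standards. Label the powder as mixed core histones, quote its load by mass, and rebuild the calibration with recombinant H3.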